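Anyone who counts malaria cysts in mosquito guts and calls those insects infectious will be badly wrong in the heat. The parasites must still reach the salivary glands, and at high temperatures many established infections never do, possibly because the cysts are cleared or fail to burst.

Bacterial spores invite a similar error. When a plasmid encodes both drug resistance and a fluorescent surface protein, nearly all spores may carry the resistance while many stay dark. The reason is unknown, but glowing also requires the protein to be made, mature and stay attached. Both counts certify one requirement of several, and so exaggerate success.

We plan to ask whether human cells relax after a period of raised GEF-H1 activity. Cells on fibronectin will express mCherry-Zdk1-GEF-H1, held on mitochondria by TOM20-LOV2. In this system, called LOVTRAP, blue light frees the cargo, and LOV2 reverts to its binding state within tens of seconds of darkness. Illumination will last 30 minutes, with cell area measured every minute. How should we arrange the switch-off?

The only assurance that this switch turns off concerns its first step. A reverted LOV2 resembles the gut cyst or the resistance marker, while the outcome that matters, like infected glands or a glowing spore, is cargo back on mitochondria. That also needs accessible anchors and mobile cargo.

Plain TOM20-LOV2 releases this cargo well but recaptures it poorly, probably because the anchor tends to aggregate. Cells still exposed to free GEF-H1 could therefore be reported as unable to relax after its removal.

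Insert moxBFP, flanked by coiled-coil linkers, between TOM20 and LOV2, and image that tag last, since exciting it activates LOV2. Even then, expect only about half of the cells to recover, so record at least twice the number needed. One workable schedule dims the light in three steps over 10 minutes and then allows 33 minutes of darkness. Confirm in each cell that cytosolic signal falls and cargo returns to mitochondria. Assess relaxation only in those cells, and report how many were excluded.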